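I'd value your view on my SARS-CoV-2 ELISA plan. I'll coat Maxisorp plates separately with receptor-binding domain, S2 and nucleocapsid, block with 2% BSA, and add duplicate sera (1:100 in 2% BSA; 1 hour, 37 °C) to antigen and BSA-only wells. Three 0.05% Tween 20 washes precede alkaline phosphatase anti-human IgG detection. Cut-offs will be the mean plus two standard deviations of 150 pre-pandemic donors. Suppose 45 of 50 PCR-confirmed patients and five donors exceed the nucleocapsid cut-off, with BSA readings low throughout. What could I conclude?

Picture an IgG molecule entering one of your wells. It has been diluted into 2% BSA, so albumin vastly outnumbers it and already covers the spare plastic. For an hour at 37 °C, a comfortable temperature for an antibody, it collides with the surface. If it recognises nucleocapsid, it holds on, often with both arms. If it is only loosely adsorbed, the three Tween washes will probably remove it. Well-bound antibody stays through the transfers and the conjugate incubation, so it is still there when you measure it.

Could sticky IgG nevertheless mimic recognition, particularly in sera from inflamed patients? To explain your result, it would have to lift most patients above a cut-off that already includes ordinary donor background. IgG that sticks to plastic or blocker would do the same in the BSA-only wells, and those are low. Sticking to the basic nucleocapsid protein itself or to a contaminant would escape that control, but is an unlikely explanation for 90% of patients against about 3% of donors. Agreement with your receptor-binding domain and S2 wells would make it less likely still.

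The molecule might also have been raised against a seasonal coronavirus and recognise a shared epitope. Your pre-pandemic donors have that history too, so it is largely built into the cut-off. It could explain some of the five positives, although a mean plus two standard deviations should leave about three or four of 150 above the line anyway.

You could conclude that the assay detects infection-associated IgG against nucleocapsid, with 90% sensitivity (95% interval roughly 78 to 97%) and 96.7% specificity (roughly 92 to 99%) in these panels. The specificity is measured on the donors who set the cut-off, and the sensitivity applies to your patients' sampling times. The five positive donors are false positives for SARS-CoV-2, while the five negative patients may have been sampled early or responded weakly.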